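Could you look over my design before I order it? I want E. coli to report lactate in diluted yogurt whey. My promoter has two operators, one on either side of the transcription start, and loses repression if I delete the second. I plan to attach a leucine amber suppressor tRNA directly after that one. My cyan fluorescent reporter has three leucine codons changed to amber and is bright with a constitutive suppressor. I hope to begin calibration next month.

Your second operator will be transcribed, so the suppressor will be made with foreign RNA on its front end. Although RNase P trims natural precursors, this arrangement can give no suppression at all, and every whey sample would then appear free of lactate.

Keep both operators in place, and order the insert with a hammerhead ribozyme following the second. The junction matters most. The cleavage site must directly precede base one of the mature tRNA, so use scarless assembly. Make the hammerhead's 5′ arm the reverse complement of the first several tRNA bases, and close the cassette with a processable 3′ trailer and a terminator. The transcript can then shed the operator by itself. I would not stake your schedule on a natural leader, since that alternative is untried.

Because experience with this fix is limited to a single promoter and tRNA pairing, also order your direct fusion and a version with a disabled ribozyme. Measure cyan fluorescence per optical density for all three, with and without lactate, beside your constitutive control. Begin calibration once the active version shows clear induction.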